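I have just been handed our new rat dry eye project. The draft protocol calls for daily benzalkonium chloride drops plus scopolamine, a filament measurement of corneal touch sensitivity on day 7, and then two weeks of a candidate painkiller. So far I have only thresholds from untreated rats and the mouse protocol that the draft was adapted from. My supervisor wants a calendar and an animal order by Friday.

A corneal touch threshold can move either way under the same exposure, because injury dulls the response and sensitization heightens it. Guinea pigs kept on 0.2% benzalkonium chloride and scopolamine are almost numb around day 10, sometimes with ulcers, yet hypersensitive by day 21. If rats behave similarly, our draft would tangle the drug's effect with that reversal.

I cannot simply borrow day 21, though. The guinea pig evidence is slim, and the turning point has not been mapped even there. My first order will be for a pilot.

I will measure induced rats and saline controls before dosing, then about twice weekly for at least three weeks, pairing each filament test with a slit-lamp examination and tear measurement. I need veterinary monitoring and ulcer endpoints settled beforehand. Early numbness alone will not make me abandon the model.

The main study's baseline goes wherever sensitivity exceeds controls, dryness persists, and any edema and ulcers have largely settled. I will keep inducing during treatment, run vehicle animals alongside, and credit the painkiller only if thresholds normalize without further corneal damage.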